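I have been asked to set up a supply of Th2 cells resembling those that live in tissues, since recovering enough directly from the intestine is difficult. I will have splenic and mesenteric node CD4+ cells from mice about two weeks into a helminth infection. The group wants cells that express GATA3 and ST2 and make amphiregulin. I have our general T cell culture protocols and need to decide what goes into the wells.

What do these cells still lack? They met antigen in the mouse, so priming is done, and what remains is a tissue cue. My habit would be to polarize on anti-CD3/CD28 and add IL-33, but those antibodies would leave me with fewer ST2+ cells, both proportionally and in total. Leaving them out is my main decision. IL-4 and anti-IFN-γ can go too.

I will keep all the CD4+ cells, since ST2-negative ones can convert. Each uncoated well of a 12-well plate gets 0.6 million cells in 1.2 mL of complete RPMI, with human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), for five days. TSLP is only worth adding together with IL-25, each at 25 ng/mL, and less is known about that product.

I will judge success by GATA3+ST2+FOXP3− cell numbers and secreted amphiregulin, against IL-2-only and anti-CD3/CD28 controls. Those controls matter because the approach rests on Heligmosomoides polygyrus alone. I should call the cells tissue-resident-like, as their ability to settle in tissue is unproven.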